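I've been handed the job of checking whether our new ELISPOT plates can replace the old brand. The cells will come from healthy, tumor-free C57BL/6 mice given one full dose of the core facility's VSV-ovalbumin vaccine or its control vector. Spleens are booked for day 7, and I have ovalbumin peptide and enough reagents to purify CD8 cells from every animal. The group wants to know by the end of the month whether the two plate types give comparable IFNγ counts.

First, is day 7 late enough? I would doubt it if I were screening self-antigens in tumor-bearing mice, particularly with several vectors sharing a dose. Those responses can be invisible at day 10 and detectable by day 30, so I would want a late cohort before calling anything negative.

But ovalbumin is foreign to these mice, and they have no tumors. I expect a brisk response on the ordinary acute schedule, which is all I need to compare plates. I'll keep the booking.

I'll split each mouse's CD8 cells between both brands on the same day, using identical reagents and reader settings. Each plate gets peptide and unstimulated wells in triplicate, at two densities so that one should be countable. For each mouse and brand, I'll subtract the unstimulated mean from the peptide mean, multiply by 10^6 and divide by cells plated. Then I'll examine the paired differences and the background in control-vector mice. If both fall within limits we agree beforehand, we can switch.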